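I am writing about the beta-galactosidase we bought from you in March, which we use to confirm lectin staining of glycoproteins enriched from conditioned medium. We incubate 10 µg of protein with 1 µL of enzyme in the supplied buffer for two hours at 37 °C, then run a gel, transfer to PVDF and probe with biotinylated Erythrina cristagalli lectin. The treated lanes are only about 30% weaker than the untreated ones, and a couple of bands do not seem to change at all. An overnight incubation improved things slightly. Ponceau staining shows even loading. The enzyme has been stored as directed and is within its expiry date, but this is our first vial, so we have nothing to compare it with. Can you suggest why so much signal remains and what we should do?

Incomplete digestion is likeliest, since overnight incubation helped. Heat-denature the sample, cool it, and digest 2 to 5 µg overnight with 2 to 3 µL of enzyme. Check that the datasheet lists β1,4 activity, and keep salts and any lactose from enrichment low.

Run asialofetuin alongside, with and without enzyme, using short exposures because saturation hides losses. If it stays positive, contact us with the lot number about a replacement.

The unchanged bands may carry LacdiNAc or α1,2-fucosylated LacNAc, which bind this lectin but resist the enzyme, or they may be background. Probe duplicate strips with streptavidin alone and with lectin plus 200 mM lactose. Bands persisting on either are background, while those blocked by lactose are glycan dependent, though not necessarily galactosylated. PNGase F provides independent confirmation for N-glycans. Mannose-rich proteins, particularly from yeast, may also bind this lectin. That is uncertain, so check whether Endo H removes any signal still unexplained.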